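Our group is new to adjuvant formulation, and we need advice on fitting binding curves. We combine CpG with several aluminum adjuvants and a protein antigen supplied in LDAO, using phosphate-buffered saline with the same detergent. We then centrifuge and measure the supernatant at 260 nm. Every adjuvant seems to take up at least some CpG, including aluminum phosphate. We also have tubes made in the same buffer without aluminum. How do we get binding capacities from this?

First establish that CpG stays dissolved in your buffer. LDAO at 0.05% can remove unbound CpG, probably by precipitation, even at pH 7 in physiological salt with no visible solid. Aluminum phosphate is negative and should bind little, so suspect detergent incompatibility behind its apparent uptake. Your aluminum-free tubes may lose CpG too, which can push estimates either way.

This rests on limited work in phosphate buffers, and not every laboratory finds the same, so test it as follows.

1. Add up the final LDAO concentration, including the antigen's contribution.
2. At each intended pH, prepare replicate aluminum-free CpG samples with no LDAO, the carryover level and the full level. The detergent-free sample matters most, because it reveals what your present control could hide.
3. Follow your actual process, or mix for two hours, refrigerate overnight and centrifuge.
4. Read the supernatants against matched blanks. For CpG 1018, mg/mL equals A260/(25.6 × path length in cm). Other oligonucleotides need their own coefficient.
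5. Divide each concentration by the detergent-free, aluminum-free value. If this recovery is low, leave out buffer components one at a time to confirm the cause.
6. Only where recovery is complete within replicate error, add aluminum and calculate bound fraction as 1 − (supernatant concentration/control concentration). Fit isotherms to those conditions alone.
7. Check each result against zeta potential without CpG. Even aluminum hydroxide turns negative in 200 mM phosphate, leaving CpG exposed to detergent.

If LDAO is responsible, remove or reduce it while keeping the antigen soluble. CpG alone may tolerate about 0.004%, but mixtures with antigen can lose it at or below that level. Another option is to adsorb 0.3 mg/mL CpG onto 0.75 mg/mL aluminum hydroxide in about 2 mM phosphate before adding antigen, which appears to protect it. With either route, recheck recovery in the complete formulation and during storage.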